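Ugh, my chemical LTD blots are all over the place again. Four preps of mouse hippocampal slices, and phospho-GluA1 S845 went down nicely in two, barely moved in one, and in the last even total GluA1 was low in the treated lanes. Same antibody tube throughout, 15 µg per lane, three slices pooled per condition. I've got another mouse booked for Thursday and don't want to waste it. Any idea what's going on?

My best bet is variable slice health and effective dose, with low total GluA1 suggesting excitotoxic damage. Before Thursday, check that blot's total protein stain. Weak treated lanes mean loading or transfer trouble, while normal lanes with calpain-cleaved spectrin (145/150 kDa) on reprobing support injury.

On Thursday, rest slices for two hours at 30 °C and distribute dorsal and ventral ones evenly. Assuming you use NMDA, give 20 µM for exactly three minutes in warm, gassed ACSF, moving slices on mesh inserts and handling controls identically. Freeze them ten minutes later, then lyse in 1% SDS with protease and phosphatase inhibitors.

Normalise S845 to total GluA1, and run the four old controls together, since low starting phosphorylation could explain the flat prep. If slices allow, add a two-minute treatment as insurance. If adult slices keep showing injury, try five minutes in 100 µM APV straight after NMDA to block lingering drug, checking that S845 phosphorylation still falls.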